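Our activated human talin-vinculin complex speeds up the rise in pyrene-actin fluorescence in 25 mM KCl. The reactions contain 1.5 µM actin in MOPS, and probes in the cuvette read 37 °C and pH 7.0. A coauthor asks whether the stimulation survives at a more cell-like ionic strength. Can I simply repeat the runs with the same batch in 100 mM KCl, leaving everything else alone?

Yes, go ahead and change only the KCl. Adding salt can understate what this complex does under cellular conditions when the assay is cool and alkaline, because binding weakens without the help that warmth and neutral pH give to assembly. Your cuvette is already at 37 °C and pH 7.0, so that concern does not apply.

Record actin with and without the complex in 100 mM KCl, take the ratio of their maximum slopes, and compare it with your ratio at 25 mM. You can report any difference as the effect of salt.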